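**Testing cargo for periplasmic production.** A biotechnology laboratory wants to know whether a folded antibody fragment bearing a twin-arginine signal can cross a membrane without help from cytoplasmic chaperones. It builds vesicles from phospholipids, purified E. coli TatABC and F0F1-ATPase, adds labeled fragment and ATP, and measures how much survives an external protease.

Protease protection in Tat proteoliposomes depends on the membrane's glycolipid content as well as on its proteins. Without enough MPIase, which appears to recruit precursors, even a natural substrate stays outside. An empty lane from the vesicles described would therefore say nothing about chaperones. Substituting a crude membrane extract does not solve the shortage.

Supply purified E. coli MPIase in separate liposomes, together with dioleoylglycerol to stabilize the proton motive force. The donor content equals the desired final content divided by the donors' share of phospholipid. Thus, 5% of each requires 25% in donors used at one part to four. Fuse the populations through three freeze, thaw and sonication cycles, and pass them through a 0.4 µm filter.

Express protected cargo as a fraction of input, allowing for loading and including the uncleaved form, since signal processing may be absent. Verify that a twin-lysine signal, an uncoupler and detergent each eliminate protection.

Few substrates have been examined this way. Run a natural Tat substrate alongside, with and without MPIase, before judging new cargo.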